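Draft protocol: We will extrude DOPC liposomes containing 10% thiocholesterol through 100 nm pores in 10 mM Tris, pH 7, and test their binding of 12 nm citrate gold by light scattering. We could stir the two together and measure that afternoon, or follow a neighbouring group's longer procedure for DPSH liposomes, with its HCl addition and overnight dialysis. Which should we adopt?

Comments: Whenever particles must touch in a dilute buffer, check whether they share a charge, because repulsion can forestall bonding. That explains your neighbours' procedure. The phosphate on the thiol lipid DPSH makes their vesicles repel citrate gold, so they turn them temporarily positive with acid.

That barrier needs an anionic membrane. Thiocholesterol is essentially uncharged at pH 7, and DOPC has no net charge, so you have no such repulsion to overcome. Take the shorter route:

1. Keep the liposomes at pH 7 and dilute them to 3 mg/mL.
2. Start with 100 µL added to 220 µL of stirring colloid, about 1 mM in gold atoms.
3. Stir for two hours, then measure alongside bare vesicles and gold alone.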